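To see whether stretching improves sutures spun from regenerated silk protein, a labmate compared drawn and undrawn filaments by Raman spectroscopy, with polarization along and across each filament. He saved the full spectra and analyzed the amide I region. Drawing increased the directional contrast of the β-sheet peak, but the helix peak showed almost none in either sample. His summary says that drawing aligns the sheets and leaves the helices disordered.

The claim about sheets is reasonable, but the claim about helices needs more analysis. Both α- and 3₁-helices scatter near 1658 cm⁻¹, with opposite polarization preferences when they lie along the filament. If drawing aligned both, that peak could stay balanced throughout.

The saved spectra can test this. For each filament, he should fit the pair simultaneously over 1150–1750 cm⁻¹, linking positions, widths and shapes and leaving the intensity ratio intact. Amide III needs about six components, including 1241 and 1266 cm⁻¹, and the 1416 cm⁻¹ band should be fitted with its neighbors. Peak heights then give P = (I∥ − I⊥)/(I∥ + I⊥).

Should 1266 and 1416 prove clearly polarized after drawing, the summary must say that the helices are oriented, probably as a mixture. He should confirm that the 1266 result holds across replicates and when adjacent widths are varied. A rise at 1241 alone would settle nothing, because his aligned sheets raise it anyway.

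Cancellation is only a possibility in these sutures. If all the helical bands stay near zero with tight errors, he can describe the helices as consistent with random orientation.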